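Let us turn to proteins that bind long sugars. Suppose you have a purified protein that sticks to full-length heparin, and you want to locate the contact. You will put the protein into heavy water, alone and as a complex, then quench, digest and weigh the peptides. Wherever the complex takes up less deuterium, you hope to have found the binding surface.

Ordinarily you would saturate with ligand, but long heparin gathers several proteins per chain, and even an equimolar dose can protect everything and wreck coverage. Start instead with five proteins per chain, alongside two per chain and protein alone. Label each for 30 seconds or less, since local protection may show only early. Keep the lowest dose that gives a reproducible patch with good coverage. Lower it if protection is everywhere, and raise it slowly if there is none. Reports are mixed, so check this series on your own protein.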